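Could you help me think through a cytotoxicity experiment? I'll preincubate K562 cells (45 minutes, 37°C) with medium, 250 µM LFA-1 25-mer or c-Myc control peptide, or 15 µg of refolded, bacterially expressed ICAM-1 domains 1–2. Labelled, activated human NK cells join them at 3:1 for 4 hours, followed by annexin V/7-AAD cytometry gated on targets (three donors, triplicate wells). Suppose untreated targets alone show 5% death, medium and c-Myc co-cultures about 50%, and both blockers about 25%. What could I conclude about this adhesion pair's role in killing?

I'll first take out spontaneous death. Specific killing is (50 − 5)/95, or about 47%, in the controls and (25 − 5)/95, or about 21%, with either blocker. That is roughly 55% inhibition.

Could the blockers be toxic at these doses? If they harmed K562 cells, they would add annexin V or 7-AAD staining, so I would be underestimating protection. To create the apparent protection, they would have to disable a large share of the NK cells within four hours. The c-Myc control argues against a general effect of 250 µM peptide, although it cannot exclude a sequence-specific one. Still, I find it unlikely that a synthetic peptide and a separately prepared protein would both poison effectors to the same degree while sparing targets. NK viability in the same cytometry files would provide an easy check.

I also wonder whether bacterial ICAM-1 can work when added to targets first. Its LFA-1 binding site lies in domain 1 and needs no glycosylation. With no wash described, it remains available when the NK cells arrive, at roughly 4 µM if I assume 200 µl, a plausible competing concentration for activated LFA-1.

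I would conclude that LFA-1–ICAM-1 engagement contributes substantially to killing of K562 by these NK cells, since blockers aimed at opposite sides of the pair each remove about half. The remaining killing could reflect incomplete blockade or other adhesion routes, so I wouldn't call it LFA-1-independent. The assay also doesn't separate the pair's role in conjugate formation from its role in signalling.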